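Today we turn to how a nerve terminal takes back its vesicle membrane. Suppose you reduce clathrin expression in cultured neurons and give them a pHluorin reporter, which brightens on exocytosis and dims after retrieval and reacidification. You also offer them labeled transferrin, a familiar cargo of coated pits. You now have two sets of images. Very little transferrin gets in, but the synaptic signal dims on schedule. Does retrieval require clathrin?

It is tempting to say no, since the positive control worked. But these processes need different amounts of clathrin. With about a quarter left, transferrin uptake is largely lost while retrieval is almost untouched. At about an eighth, expect retrieval to slow severalfold, and don't count on physiological temperature or stronger stimulation to save it.

So, first, build a depletion series that reaches at least 90% loss. Sample daily once you approach 70%, because a few percentage points can change your answer.

Second, measure what remains each time. Divide background-subtracted immunostaining in transfected cells by that in untransfected neighbors. Let this number set your endpoint, since cultures deplete at different speeds.

Third, measure uptake and retrieval at matching times. Normalize each trace as (F − baseline)/(peak − baseline), because depletion also shrinks responses to long trains. Report the initial decay slope in percent per second, as time constants are unreliable for nearly flat traces.

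Fourth, and this matters most, plot both readouts against residual protein and see where each falls. If retrieval never falls, say only that it tolerates the depletion you reached. Put conflicting papers on this same axis before proposing different pathways.

Fifth, check any block. Wild-type clathrin should rescue it, and other endocytic proteins should be unchanged. External acid should quench the lingering fluorescence, showing that the reporter faces the bath and is not inside slowly acidifying compartments.

Now for the limits. These thresholds rest on somatic staining in one preparation, and other labs' results are mixed, so check the curve in your own cells. Deeper depletion also lasts longer, and rescue cannot exclude every indirect effect. Imaging after trains neither resolves ultrafast endocytosis nor identifies the failing step. Clathrin may help dynamin close the pore, but at synapses that remains an inference.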